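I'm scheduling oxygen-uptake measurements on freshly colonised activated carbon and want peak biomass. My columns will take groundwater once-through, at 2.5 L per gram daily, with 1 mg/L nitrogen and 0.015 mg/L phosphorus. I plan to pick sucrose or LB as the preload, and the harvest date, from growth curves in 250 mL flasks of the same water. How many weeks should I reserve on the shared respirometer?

Your calendar rests on a pilot that is provisioned differently from the real run. When something essential is missing, cells perform below their ability. Retinal cells in fuel-free buffer, for example, show no nitric oxide response to red light, but respond when given pyruvate, possibly because it feeds respiration.

Your flasks would have fuel but probably too few minerals. Sucrose would stall, and you would book around the wrong preload and the wrong curve.

Count what arrives over the whole run instead. By day eight each gram gets 20 mg nitrogen and 0.30 mg phosphorus, against a need of roughly 1.2 and 0.26 mg. With that flow, firmly adsorbed sucrose can beat LB severalfold. Load 24 mg per dry gram for 24 hours, and reserve about a week centred on day eight of flow. The timing is approximate, but don't postpone, as the advantage is gone by about two months.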